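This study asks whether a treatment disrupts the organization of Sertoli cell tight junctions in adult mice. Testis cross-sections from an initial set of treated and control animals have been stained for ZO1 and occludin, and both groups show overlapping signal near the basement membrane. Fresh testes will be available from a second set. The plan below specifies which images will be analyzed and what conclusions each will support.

Basal dots and arcs arise when the blade crosses a junctional mesh lying parallel to the tubule wall. Disconnected remnants can produce the same profiles, with both proteins still overlapping. We will therefore use sections to describe protein position and draw no conclusion about organization from them.

The primary outcome will be ZO1 continuity in whole-mount seminiferous tubules viewed from the surface, with WT1 marking Sertoli nuclei. We will acquire confocal stacks through the near junctional layer and generate maximum-intensity projections. Slices containing the opposite wall will be excluded because they could conceal breaks.

A blinded reader will examine several regions per animal to allow for stage differences. Each mouse's score will be the number of Sertoli cells with unbroken outlines divided by the number assessed. A batch will be interpreted only if its controls show a connected network.

This score is unvalidated and may miss mild defects, so images will accompany it. We will record germ cell loss as a possible confounder and will not infer barrier sealing from continuous staining.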